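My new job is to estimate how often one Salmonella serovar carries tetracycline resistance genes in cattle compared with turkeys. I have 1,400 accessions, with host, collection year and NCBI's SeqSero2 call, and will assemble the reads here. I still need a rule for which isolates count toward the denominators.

The category I'm counting within was assigned by someone else's pipeline. If its assignments lean consistently one way, a large sample won't average that out. A related serovar concentrated in turkeys, and mostly lacking these genes, would drag that estimate down and give me a false host difference.

I can't assume that my SeqSero2 would say what theirs did. On limited evidence, about 5% of calls can switch, most to the same serovar, and no one has established why.

So I'll call every isolate here with SeqSero2, bettercallsal and SISTR, put mixtures aside, and sort disagreements by antigen. SISTR's cgMLST name won't arbitrate, because it can overlook a flagellin difference. Instead I'll build antigen-gene trees with references, and cluster both allele profiles and gene content. A group leaves the denominators when local calls, tree and clusters all place it elsewhere. For doubtful groups, I'll calculate the frequencies both ways.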